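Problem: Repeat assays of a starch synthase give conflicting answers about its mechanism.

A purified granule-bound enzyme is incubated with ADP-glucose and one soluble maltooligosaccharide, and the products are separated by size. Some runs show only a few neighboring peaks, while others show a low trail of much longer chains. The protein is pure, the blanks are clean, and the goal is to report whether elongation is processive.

Likely cause: The runs may reach different chain lengths. The barley enzyme, for instance, looks distributive on short chains, piles up seven-unit chains (DP7), and becomes about threefold faster and apparently processive near DP8. Early quenches on short acceptors miss this change. Using DP7 alone and assuming equal rates confuses faster re-extension with retention.

Remedy: Survey initial rates across acceptor lengths at equal molarity and find any jump. Choose one acceptor at or above it, such as DP8 to DP10 for barley, and run maltotriose in parallel. Follow both from a few percent conversion.

Calculate the distributive expectation from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with c as molar concentration and k as the relative rate measured below saturation. Keep k flat past the longest measured chain, then vary it. Match simulations to samples by glucose incorporated.

Verification: On the long acceptor, plot the proportion of products extended more than once against conversion. An intercept above zero supports processivity. Reject samples taken after donor depletion, when reverse reactions can reshuffle lengths. State the result by length, and do not assume that other enzymes share barley's threshold.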